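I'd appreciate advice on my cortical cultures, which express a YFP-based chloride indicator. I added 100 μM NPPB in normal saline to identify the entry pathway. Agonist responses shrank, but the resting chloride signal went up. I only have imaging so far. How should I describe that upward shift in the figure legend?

It could be real chloride, so don't label it acid quenching yet. NPPB may depolarize neurons, driving influx through pathways it leaves open.

Repeat the application in about 8 mM external chloride, substituting gluconate. Loss of the shift supports influx, while persistence points toward pH or optical interference. Check with a pH indicator too, because substitution can alter pH.

Then measure NPPB's effect in current clamp. Depolarizing by 10 mV lifts equilibrium chloride by roughly half. The causal link remains unproven, so test whether holding voltage fixed prevents the shift.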